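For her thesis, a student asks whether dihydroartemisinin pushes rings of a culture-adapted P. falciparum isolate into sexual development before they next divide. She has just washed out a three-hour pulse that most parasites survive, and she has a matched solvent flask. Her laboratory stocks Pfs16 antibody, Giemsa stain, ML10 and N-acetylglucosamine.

**1. Most people would first compare Pfs16-positive fractions. Why is that insufficient?**

Treated rings can show more Pfs16 positivity within that cycle without yielding more gametocytes. Solvent controls cannot expose this, and a single nucleus may simply indicate a stalled asexual cell.

**2. What should she measure?**

She should measure development. Counting today as day 0, she adds N-acetylglucosamine and records each flask's parasitaemia on day 1, before rupture. On day 4 she counts unmistakable D-shaped or elongated gametocytes per red cell by Giemsa. Percentage conversion is 100 × day-4 gametocytaemia / day-1 parasitaemia. She also reports gametocytaemia, since a falling denominator inflates the rate, and smears both flasks later to check for delay.

**3. Suppose only Pfs16 rises, in ML10-held aliquots stained at about 48 hours. What may she conclude?**

Marker positivity increased, but extra conversion is unconfirmed. An early reporter such as gexp02 would help show whether cells converted and then died. Evidence on this discrepancy is limited, so she should compare treated-to-control ratios for both readouts in her isolate.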